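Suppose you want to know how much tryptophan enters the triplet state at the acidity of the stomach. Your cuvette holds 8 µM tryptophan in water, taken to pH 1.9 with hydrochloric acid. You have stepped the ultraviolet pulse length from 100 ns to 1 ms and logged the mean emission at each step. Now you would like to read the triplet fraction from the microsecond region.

Before you do, remake that solution with 40 mM HEPES at the same pH. With acid alone, emission climbs between about 0.5 and 10 µs, apparently because light slowly shifts molecules into a brighter protonation form. That climb hides the triplet's dip, so your fraction would come out too low. HEPES is far from its usual range here, but it evidently still hastens proton exchange. Step from zero to 40 mM at your strongest illumination, and trust the fit once the climb is gone and the shape has settled.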